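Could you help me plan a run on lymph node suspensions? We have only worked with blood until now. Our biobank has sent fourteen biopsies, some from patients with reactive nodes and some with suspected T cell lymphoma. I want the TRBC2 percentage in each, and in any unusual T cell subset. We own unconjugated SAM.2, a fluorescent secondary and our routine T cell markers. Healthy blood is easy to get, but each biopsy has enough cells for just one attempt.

Most people would stain with SAM.2 and count everything above a fluorescence-minus-one threshold. That control cannot reveal positives hidden in the background, and indirect SAM.2 staining can miss from a few to over a third of TRBC2+ cells. A reactive node could then look skewed. Performance is inconsistent across laboratories, so establish yours before using a biopsy.

1. Build a dual stain with anti-TRBC2, directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ, a viability dye and your subset markers.
2. Compare JOVI.1 alone and in the full panel to confirm that its signal holds. Make sure the secondary recognizes only the anti-TRBC2 antibody.
3. Rehearse on blood from several healthy donors, gating live, single CD3+TCRγδ− lymphocytes.
4. Plot the two chains against each other. This is the deciding step. Accept two distinct clusters with roughly 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should match within a few points.
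5. If double negatives are plentiful despite clean TRBC1 staining, try JX1.1 or KFNM and repeat the rehearsal. Choose by separation, since affinity alone does not predict it. Dividing by the single positives would merely discard the cells you missed.
6. Run the biopsies with the panel that passes, alongside a healthy control. Report 100 × TRBC2+ αβ T cells / all αβ T cells, then do the same within each subset.
7. Keep double negatives in the denominator and list them separately. Use your other markers to look for abnormal cells that have lost surface CD3 and fallen outside the gate.

Please don't substitute the TRBC1-negative fraction in these biopsies. It is a fallback for healthy cells with two clean peaks. Lymphoma cells may display neither chain, and even patients without T cell cancer can show spurious dim subsets when TRBC1 is stained alone.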